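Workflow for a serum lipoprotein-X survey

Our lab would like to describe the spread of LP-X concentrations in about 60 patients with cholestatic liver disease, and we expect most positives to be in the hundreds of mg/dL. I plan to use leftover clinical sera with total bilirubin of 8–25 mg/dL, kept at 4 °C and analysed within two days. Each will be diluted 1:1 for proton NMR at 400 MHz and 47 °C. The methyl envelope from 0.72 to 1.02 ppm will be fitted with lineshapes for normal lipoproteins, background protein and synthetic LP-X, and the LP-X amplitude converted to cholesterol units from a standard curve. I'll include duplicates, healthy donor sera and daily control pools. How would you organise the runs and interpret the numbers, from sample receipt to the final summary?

Methyl lineshape fitting was developed on ordinary sera, and it assumes that everything substantial in the window is represented in the model. Your samples are jaundiced, but 25 mg/dL bilirubin is only about 0.4 mM, its methyls resonate well downfield of your window, and its colour is irrelevant to NMR. LP-X at 300 mg/dL cholesterol represents about 8 mM cholesterol, plus abundant phospholipid. Haemoglobin does contribute protein methyls, but mild haemolysis adds only roughly 1% to serum protein. Neither should shift your results appreciably, although I would reject grossly haemolysed samples.

The fit also assumes that the reference lineshapes resemble the patients' particles. Synthetic LP-X is a reasonable match for these vesicles of phospholipid and free cholesterol, but cholestasis can also produce abnormal, triglyceride-rich LDL, which healthy controls will not test. Misassigned signal could matter near the detection limit, but would have to be large to overturn values in the hundreds. Inspect the residuals, and add an abnormal LDL component if they show a consistent misfit.

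I would go ahead with your workflow. On receipt, log collection time, bilirubin, haemolysis and any lipid emulsion infusion, which can itself produce LP-X. Keep the sera at 4 °C, unfrozen, and run them within your two days. Dilute consistently and standardise equilibration at 47 °C. Each day, check temperature, shimming and control pools, then intersperse patients, duplicates and donors. Establish the quantitation limit and recovery by spiking LP-X into serum, including some icteric samples, and rerun anything above the curve at greater dilution. Apply the dilution factor once, allowing for how the standards were prepared. Donors should read below the limit. Report the proportion of patients with quantifiable LP-X, then the median, interquartile range and range among positives, in mg/dL of LP-X cholesterol against the synthetic standard. List poor fits separately, and describe the distribution as applying to cholestasis with bilirubin of 8–25 mg/dL.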